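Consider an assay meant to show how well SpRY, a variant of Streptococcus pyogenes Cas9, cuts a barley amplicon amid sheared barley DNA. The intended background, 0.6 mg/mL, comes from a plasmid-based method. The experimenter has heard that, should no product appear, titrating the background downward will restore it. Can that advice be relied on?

Dilution is a sensible first move, though it may not rescue the assay. Keeping the borrowed dose risks leaving nothing to fit: at that mass, SpRY cuts slowly in plasmid and undetectably in salmon sperm DNA. Barley DNA might resemble either. Compare it with equal-mass plasmid and no background at 1, 10 and 120 minutes, recording both rate and fraction of total target cut. If the DNAs differ or product is absent, test each at 0.2, 0.05 and 0.01 mg/mL before incubating longer. Adopt a barley dose once you have seen it give measurable product.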